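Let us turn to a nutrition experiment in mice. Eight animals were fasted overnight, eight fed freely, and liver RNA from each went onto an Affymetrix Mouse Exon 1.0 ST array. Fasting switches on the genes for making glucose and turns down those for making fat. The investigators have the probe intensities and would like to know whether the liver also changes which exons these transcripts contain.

A rushed analysis could announce that fasting strips exons from glucose-making transcripts and adds them to fat-making ones. You can get that story simply by using PLIER for exons and IterPLIER for genes. IterPLIER tends to register a larger response, probably because it favors bright probesets. Subtract that response from the exon's, and the leftover points opposite to the gene's change.

Give both levels the same treatment, namely RMA background correction, quantile normalization and median polish of the perfect-match probes. The values come out in log2, so leave them untransformed. Restrict yourself to detectable, uniquely hybridizing exons in genes expressed under both diets. For each mouse, take exon minus gene, and test fasted against fed. The group difference is your splicing index.

Now correlate that index with the gene's log2 fold change. You want roughly zero, whereas something around −0.5 should alarm you. The evidence for this bias comes from human samples, so make the plot for your own mice. Finally, verify any exon you care about by RT-PCR.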